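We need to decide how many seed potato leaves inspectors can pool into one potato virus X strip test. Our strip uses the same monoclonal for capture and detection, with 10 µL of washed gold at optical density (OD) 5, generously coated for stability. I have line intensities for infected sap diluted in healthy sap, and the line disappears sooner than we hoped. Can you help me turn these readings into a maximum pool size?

Your pool size depends on the detection limit, so settle the conjugate dose first. Pooling leaves little virus per gold particle, and surplus detector may cover the epitopes needed for capture. Neither washing nor a repetitive viral coat rules this out. Your present readings could commit you to needlessly small pools.

1. Determine the least antibody that keeps salt-challenged OD 1 gold at an A540/A620 of about 3.
2. Conjugate at 0.5, 1, 1.5 and 2 times that level, adding levels to bracket your recipe. Block, wash and reject aggregated batches.
3. Try each at OD 0.5, 1, 2, 4, 6 and 8, keeping 10 µL, on duplicate weak and virus-free pools.
4. Select the darkest line with clean negatives, widening the range if an extreme wins.
5. Run replicated serial dilutions with the old and new recipes. Choose a pool size at which one weakly infected leaf is still reliably detected.

The gain is uncertain, and findings differ among labs. Your optimum could be near OD 0.5, or background-limited at 4–6, so confirm it before advising inspectors.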